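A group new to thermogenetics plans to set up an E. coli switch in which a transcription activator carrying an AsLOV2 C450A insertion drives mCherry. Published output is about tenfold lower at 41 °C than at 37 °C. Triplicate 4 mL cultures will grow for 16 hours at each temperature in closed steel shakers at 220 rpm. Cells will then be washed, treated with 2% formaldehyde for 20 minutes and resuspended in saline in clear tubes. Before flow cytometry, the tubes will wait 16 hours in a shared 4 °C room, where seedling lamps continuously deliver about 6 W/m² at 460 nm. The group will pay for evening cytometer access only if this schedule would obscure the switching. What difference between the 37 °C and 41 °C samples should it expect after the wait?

Blue lamps over a LOV protein look worrying, so we should work out what they could still change. During growth, the closed steel shakers keep the cultures dark, and temperature sets how much mCherry accumulates. C450A also removes the cysteine needed for the normal light-induced adduct. Such variants can still respond through flavin photoreduction, but our cells meet the lamps washed, fixed and cold, so a change in the activator cannot produce new reporter.

Could the light destroy existing reporter? We have 6 W/m² × 57,600 seconds, or about 35 J/cm². Dividing by 4.3 × 10⁻¹⁹ J per photon gives about 8 × 10¹⁹ photons/cm². Since mCherry absorbs weakly at 460 nm, we can take a rough cross-section of 2 × 10⁻¹⁷ cm², giving 8 × 10¹⁹ × 2 × 10⁻¹⁷ = 1,600 excitations per molecule. Assuming a bleaching probability of 10⁻⁵ to 10⁻⁴ each time, we would lose roughly 1,600 × 10⁻⁵ = 1.6% to 1,600 × 10⁻⁴ = 16%. Similar fractional losses in both sets preserve the ratio unless the dimmer one approaches background.

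We should also consider the flavin, which absorbs blue light well and can generate singlet oxygen when that cysteine is missing, even after fixation. However, it sits in the activator, and mCherry is a separate protein whose chromophore is sheltered in a barrel. Some damage is possible, but erasing a tenfold difference would require the bright cells to lose 1 − 1/10 = 90% of their signal while the dim cells lost none. That is implausible here.

What else could change overnight? Some immature mCherry may finish maturing, but after 16 hours of growth that should be a small pool, and it cannot replace protein never made at 41 °C. Formaldehyde may dim fluorescence somewhat, but both sets receive the same treatment, and crosslinking keeps the reporter inside.

We should therefore expect the 41 °C samples to remain roughly tenfold dimmer than the 37 °C samples. The exact ratio depends on how the switch performs in new hands, but we can be quite confident that the wait will not obscure it. Evening access is unnecessary.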